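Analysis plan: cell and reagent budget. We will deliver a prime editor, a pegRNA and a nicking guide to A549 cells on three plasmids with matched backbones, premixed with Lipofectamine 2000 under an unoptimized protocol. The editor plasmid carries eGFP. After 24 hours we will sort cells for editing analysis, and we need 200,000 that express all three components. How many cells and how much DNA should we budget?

We expect only about half of expressing cells to detectably express all three plasmids, so eGFP alone would overcount confirmed cells. The remainder might express something below detection, or might have too few copies in the nucleus. We will give each guide plasmid its own color, unmix with single-plasmid controls, and set each gate on a control omitting that plasmid. Cells required equal 200,000 ÷ (expressing fraction × triple-positive share × sort recovery), initially taking the share as 0.5. Extra DNA and lipid do not raise it. We will budget 400,000 expressing cells before losses, use 2 µg total DNA per million cells, and sort triple positives.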